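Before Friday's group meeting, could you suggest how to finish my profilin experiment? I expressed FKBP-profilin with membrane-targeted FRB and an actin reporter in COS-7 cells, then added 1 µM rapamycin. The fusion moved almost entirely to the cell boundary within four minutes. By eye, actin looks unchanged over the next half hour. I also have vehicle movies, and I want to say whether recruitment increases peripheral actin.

A rushed report that profilin is inactive would overstate these movies, which test only whether recruiting it raises edge actin. That test is valid here. Latrunculin release is needed when actin keeps a fusion from reaching the anchor, but yours arrived within four minutes. Keep your protocol. Divide mean actin intensity in the outer 1 µm by the cytoplasmic mean, inspect both values separately, and compare their time courses with vehicle. If they match, report successful recruitment with no detectable actin gain under these conditions.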